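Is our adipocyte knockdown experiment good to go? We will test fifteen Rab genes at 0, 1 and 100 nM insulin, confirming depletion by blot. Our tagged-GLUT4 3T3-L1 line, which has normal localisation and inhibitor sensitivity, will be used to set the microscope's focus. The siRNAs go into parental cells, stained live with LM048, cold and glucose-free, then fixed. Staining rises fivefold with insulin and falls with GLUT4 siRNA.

Best answer. A tagged line in a knockdown plan makes me check whether conclusions will rest on a substitute validated for something else. Tagged GLUT4 can pass localisation and inhibitor tests yet, for unknown reasons, miss most knockdown effects on the native protein. Screening with it calls for a knockdown panel in both lines, a second endogenous cargo and parental retests of negatives.

That problem needs the reporter to be in the cells being scored, and yours only sets the focus. You are measuring endogenous GLUT4 in parental cells with a validated stain, so there is no reporter to qualify. Run it as planned, comparing each knockdown with non-targeting siRNA at the same dose.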